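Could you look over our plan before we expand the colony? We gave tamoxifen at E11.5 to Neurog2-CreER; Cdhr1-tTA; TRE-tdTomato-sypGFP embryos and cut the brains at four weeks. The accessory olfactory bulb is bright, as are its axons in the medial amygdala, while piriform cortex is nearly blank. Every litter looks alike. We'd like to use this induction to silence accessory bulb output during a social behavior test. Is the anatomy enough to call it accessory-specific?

Not yet. That reporter barely shows main bulb mitral axons, so a mixed early-born population looks accessory-specific. More litters will repeat the same blind spot, and your silencer could reach mitral cells you never saw.

Two checks matter most. First, induce your present cross at E12.5, when mitral tagging peaks. If piriform cortex stays nearly blank, its appearance after E11.5 induction cannot exclude mitral tagging. Second, repeat E11.5 with ROSA26-TRE-mGFP, keeping the drivers, dose and collection age fixed. Expect main as well as accessory projections.

Alongside these, map recombination across induction times with the directly Cre-dependent nuclear label in Tau-mGFP-nLacZ. For each reporter, compare labeled cells per unit layer length and each subtype's share of all labeled cells. Membrane GFP can undercount accessory cells, probably because bright fibers hide their cell bodies.

Accept piriform axons that trace back to labeled mitral cells, once you have excluded processes from local neurons. For now, write that accessory projections were detected with TRE-tdTomato-sypGFP and that other populations may also have been tagged.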